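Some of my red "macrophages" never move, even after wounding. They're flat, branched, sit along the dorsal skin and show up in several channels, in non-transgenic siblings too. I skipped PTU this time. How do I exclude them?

Those are almost certainly pigment cells, most likely xanthophores, which are flat, branched, autofluorescent and common in dorsal skin. Seeing them in non-transgenic siblings confirms that the signal isn't your reporter. They should look faintly yellow in brightfield, whereas iridophores glint under reflected light.

- For existing images, exclude objects that are also bright in a channel where you have no reporter. Set the cutoff using non-transgenic siblings imaged with identical settings, and compare individual slices so you don't lose macrophages passing underneath.
- Restrict counts to a fixed wound region in the fin fold beyond the notochord, where pigment cells are sparse.
- Next time, record a spare autofluorescence channel, such as blue or cyan emission with 405 nm excitation. If your reporter is mCherry, excite at 561 or 594 nm and collect around 600 to 650 nm to favour it.

Don't exclude cells on immobility alone, because real macrophages can sit still too. Check your rule against a few blinded hand counts, then apply it to every group.

Going back to PTU probably won't solve this, since it blocks melanin but leaves xanthophores in place. Casper and nacre fish retain them too. If automatic exclusion proves unreliable, count by hand with the channels side by side.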